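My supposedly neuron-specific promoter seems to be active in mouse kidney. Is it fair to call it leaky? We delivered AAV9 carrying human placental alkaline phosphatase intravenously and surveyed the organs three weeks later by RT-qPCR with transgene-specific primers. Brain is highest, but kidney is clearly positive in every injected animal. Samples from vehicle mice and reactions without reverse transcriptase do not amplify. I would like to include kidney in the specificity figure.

Yes, include it. Kidney causes trouble with this reporter when you measure enzyme activity in homogenates, because native phosphatase activity can persist despite an hour at 65 °C and L-homoarginine. You measured the transcript, to which that enzyme contributes nothing, and your controls argue against host sequences or vector DNA as the source.

Normalize to reference genes that are stable across your organs, plot kidney with the rest, and show confidence intervals. Report off-target renal transcription for the capsid, route and dose you used.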